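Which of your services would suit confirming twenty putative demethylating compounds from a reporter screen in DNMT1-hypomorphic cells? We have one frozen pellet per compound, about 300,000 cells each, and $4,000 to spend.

Targeted bisulfite pyrosequencing is the best fit. I'd run the reporter's promoter, one or two endogenous promoters known to remain methylated in your line, and LINE-1 as a proxy for global methylation. Each pellet should yield roughly 1 to 1.5 µg of DNA, so converting 250 to 500 ng leaves enough for follow-up.

Include these controls from the same line, ideally from the same experiment:

- Three independent DMSO pellets will establish the baseline and its variation.
- A decitabine-treated pellet will show what real demethylation looks like.
- Methylated and unmethylated DNA standards will check the assays.

That makes 26 samples. Reserving $1,000 for follow-up leaves about $115 each, so request a quote covering extraction, conversion and assay setup, and drop the endogenous promoters if it runs over. With one pellet per compound, I'd shortlist anything that lowers promoter methylation by about ten percentage points and clearly exceeds the DMSO scatter.

The alternatives suit slightly different needs:

- Bisulfite amplicon sequencing is better if your hits were weak, because it can reveal a small fraction of fully demethylated molecules that an average would hide.
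- LC-MS/MS is better for measuring total 5-methylcytosine, but says nothing about your promoter.
- Methylation arrays are best saved for the top two or three compounds, as the full set would probably exceed your budget.

Expect some hits to show no methylation loss. In hypomorphs with truncated DNMT1, EZH2, EED or class I HDAC inhibitors alone can raise a reporter tenfold or more while it stays methylated, possibly because the remaining protein recruits histone-modifying repressors poorly. If you pursue such hits, check for promoter H3K27me3 loss or H3K27ac gain by ChIP in freshly treated cells. Retest the best demethylating hits in triplicate alongside wild-type cells, treating for at least 72 hours because passive demethylation needs cell division.

Ship the pellets on dry ice with the reporter map, doses and treatment times. If you might want expression data, request DNA and RNA co-extraction at the outset, since you can only extract each pellet once.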